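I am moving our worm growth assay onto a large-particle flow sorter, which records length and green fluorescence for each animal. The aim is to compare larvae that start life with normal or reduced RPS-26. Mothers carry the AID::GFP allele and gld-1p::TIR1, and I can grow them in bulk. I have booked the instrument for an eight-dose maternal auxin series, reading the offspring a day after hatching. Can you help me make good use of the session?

Postpone the series until you have crossed in sun-1p::TIR1. A sorter gives you more animals, but gld-1p may leave hatchling RPS-26 normal at every dose up to 1 mM. The sun-1p driver, whose activity extends into early embryos, can produce a modest deficit.

1. Make both loci homozygous and expose L4 mothers to 250 µM IAA for 24 hours at 25°C. Keep an untreated portion of that culture.
2. Collect and wash the embryos, then hatch them within a narrow window on auxin-free food.
3. Read newborns immediately. Subtract the signal of untagged worms, correct for size, and normalize to the untreated group.
4. Look for a reduction of roughly a tenth. Confirm it by microscopy as fluorescence per area, since these larvae are small for a sorter, and then refine the dose.
5. Sample size repeatedly between about 2.5 and 6 hours. Recovery during L1 could erase the growth-rate difference before your next-day reading.

Support for this driver choice is thin, so run your current strain alongside under the same treatment.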